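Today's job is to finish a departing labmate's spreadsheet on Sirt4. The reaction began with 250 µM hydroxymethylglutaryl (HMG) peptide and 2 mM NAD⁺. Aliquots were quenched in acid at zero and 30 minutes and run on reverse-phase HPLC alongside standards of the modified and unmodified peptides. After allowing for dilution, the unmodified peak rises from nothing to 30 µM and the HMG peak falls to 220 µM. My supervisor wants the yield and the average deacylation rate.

Sirt4 with an HMG peptide makes me ask what was actually counted. This substrate stimulates NAD⁺ hydrolysis without always losing its acyl group. If product is inferred from nicotinamide release or NAD⁺ consumption, it comes out around two and a half times too high, and a no-peptide blank does not help.

These concentrations come from the peptide peaks themselves, each read against its own standard. Any NAD⁺ that was hydrolyzed unproductively added nothing to the unmodified peptide peak. I can therefore take the numbers as they stand, and scaling them down would discard real product.

The mass balance is sound, since the HMG peptide fell by 250 − 220 = 30 µM and the product rose by the same amount. The yield is 30 / 250, or 12%. The average rate is 30 µM divided by 30 minutes, or 1.0 µM per minute.

I am entering 12% and 1.0 µM per minute in the spreadsheet, noting HPLC as the readout, and sending it on.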